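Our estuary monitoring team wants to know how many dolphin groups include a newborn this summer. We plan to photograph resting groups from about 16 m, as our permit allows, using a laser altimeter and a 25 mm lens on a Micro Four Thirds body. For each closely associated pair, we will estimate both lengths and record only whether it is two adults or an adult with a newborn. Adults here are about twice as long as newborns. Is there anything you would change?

Your height is fine for this job. It would deserve another look if you needed fine differences in size. With that camera and lens, laser-scaled lengths of straight, still dolphins vary by some 2–3% from 16 m, and going up to 40–50 m brings that down to around 1%.

Your two classes, however, differ by a factor of two. An error of 3% moves a 1.2 m newborn by under 4 cm and a 2.4 m adult by about 7 cm, leaving more than a metre between them. An error of that size, wherever it comes from, cannot put an animal in the wrong class.

Point the camera straight down and stay with each group long enough to see any calf tucked beside its mother. Choose frames showing both animals near the surface. Multiply each pixel length by the laser height and divide by the focal length in pixels, then score a newborn where one animal is about half as long as its companion. Go ahead at 16 m.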